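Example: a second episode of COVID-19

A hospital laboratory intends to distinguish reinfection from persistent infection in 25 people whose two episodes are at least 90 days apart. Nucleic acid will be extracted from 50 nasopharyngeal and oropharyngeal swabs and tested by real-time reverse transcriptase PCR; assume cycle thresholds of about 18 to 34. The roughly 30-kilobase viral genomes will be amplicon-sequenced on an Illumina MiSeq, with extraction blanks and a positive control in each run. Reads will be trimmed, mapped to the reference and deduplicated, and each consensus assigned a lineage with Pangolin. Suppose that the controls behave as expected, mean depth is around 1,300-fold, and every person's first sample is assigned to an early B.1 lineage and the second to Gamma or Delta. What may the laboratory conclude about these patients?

Let's start with what persistence would look like. The second genome would descend from the first, keeping its mutations and adding some. A long infection can acquire individual spike changes found in variants, but it won't plausibly rebuild the whole genome-wide pattern of Gamma or Delta. So we need to ask whether our handling could manufacture that switch.

First, the primers do more than amplify. They write their own sequence into the read ends, and they can fail where a variant mismatches them. Coordinate-based deduplication can also discard genuine amplicon reads, and if we filled the resulting gaps from the reference, a variant could look like a generic early lineage. Mean depth can hide such gaps, especially near a cycle threshold of 34. But we would have to lose most of the defining sites, scattered over many amplicons, in the first sample and not the second. That might affect an occasional weak sample, but hardly 25 pairs in the same direction. Trimming primers and masking gaps as N deals with it.

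Second, reagents and surfaces can carry amplicons, and indices can be misassigned, putting Gamma or Delta reads into a weak second sample. To change the consensus, those reads must outnumber the patient's own across much of the genome. Low-level index leakage won't do that in a well-amplified sample, and widespread carryover should show in our blanks. A sporadic event remains possible, so we would re-extract any weak sample showing patchy coverage or mixed alleles.

The laboratory may therefore conclude that these patients were reinfected, with Gamma or Delta following an earlier B.1 infection, subject to the usual per-sample checks of identity and genome coverage. The distinct lineages carry that conclusion, and the 90-day interval supports it. These selected cases don't tell us how common reinfection is.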